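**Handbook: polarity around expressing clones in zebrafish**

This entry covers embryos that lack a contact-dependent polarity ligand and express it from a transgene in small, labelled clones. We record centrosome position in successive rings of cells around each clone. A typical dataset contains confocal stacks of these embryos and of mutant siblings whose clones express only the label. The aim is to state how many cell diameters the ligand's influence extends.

Most people first look for the outermost ring that differs from the label-only siblings. That can overstate the distance, because cells may shift for reasons unrelated to ligand binding.

1. Make clones with the same transgene in embryos lacking the ligand's binding partner. These reveal what changes without signalling.
2. Make label-only clones in that partner mutant too, since its resting polarity may differ from the ligand mutant's.
3. Assign rings from membrane outlines, because irregular cells can hide direct contacts. Omit cells between clones, whose source is ambiguous.
4. Score coded images to avoid bias, using (toward − away)/(all cells) per ring and embryo. Begin with five or more embryos per group to estimate variance.
5. Calculate transgene minus label-only within each mutant, then subtract the partner mutant's difference from the ligand mutant's. Only this remainder counts as signalling. Calculate intervals across embryos, since neighbouring cells are not independent.
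6. Report the outermost ring with a remainder in the expected direction, provided inner rings respond, as relay requires.

This design comes from fly larvae and assumes similar nonspecific effects in both mutants. Check its suitability in fish by confirming that partner-mutant cells touching clones do not clearly reorient.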